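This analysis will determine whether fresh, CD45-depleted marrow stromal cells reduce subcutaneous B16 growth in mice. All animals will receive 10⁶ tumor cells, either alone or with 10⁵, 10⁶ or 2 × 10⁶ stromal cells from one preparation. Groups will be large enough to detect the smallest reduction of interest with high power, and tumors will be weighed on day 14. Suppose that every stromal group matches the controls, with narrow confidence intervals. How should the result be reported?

Report that the stromal cells did not suppress tumor growth at the three doses tested.

A null result in this assay is misleading when it rests only on stroma-rich mixtures. With fresh marrow stroma and B16, suppression occurs at one stromal cell per ten tumor cells, becomes slight at equal numbers, and fades at two per tumor cell. A design confined to high ratios therefore needs a lower stromal dose before the cells are judged.

This design already contains that dose, since 10⁵ stromal cells with 10⁶ tumor cells is a ratio of 0.1. Results differ between labs, which is why each should check the pattern, and comparing low and high doses with tumor-only controls is that check. The analysis will proceed in the ordinary way.

1. Summarize day 14 tumor weights for all four groups, showing the value for each mouse.
2. Compare each stromal group separately with the tumor-only controls, allowing for the multiple comparisons. Keep the doses unpooled so that the result at 0.1 can be seen.
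3. Give each difference with its confidence interval, and state whether the interval excludes the smallest reduction of interest. Use weight as the outcome, since partial suppression would not show in a count of tumor-free mice.
4. Compare the 0.1 group with the group at 2. The low-dose pattern requires smaller tumors at 0.1 than in both that group and the controls, a condition that the supposed result does not meet.
5. State the preparation, tumor dose, injection site and endpoint, and confine the conclusion to those conditions.

Excess stroma is not a sound reason to set this result aside, and it isn't established that doses below 0.1 work, so no further titration is required before reporting. The conclusion will read: "Fresh marrow stromal cells did not suppress B16 growth at 0.1, 1 or 2 stromal cells per tumor cell under these conditions."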